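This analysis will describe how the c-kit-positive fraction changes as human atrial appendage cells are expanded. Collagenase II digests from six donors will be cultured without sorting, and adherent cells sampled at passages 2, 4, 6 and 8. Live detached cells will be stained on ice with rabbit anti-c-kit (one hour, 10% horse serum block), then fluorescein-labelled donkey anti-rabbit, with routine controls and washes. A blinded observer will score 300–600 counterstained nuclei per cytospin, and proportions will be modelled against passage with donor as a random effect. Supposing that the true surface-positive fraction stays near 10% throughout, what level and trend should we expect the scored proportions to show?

At 10% positivity, you will count about 30–60 positive cells per cytospin, giving a sampling error of roughly 1.2–1.7 percentage points. Across six donors that falls to about 0.5–0.7 points per passage, so a bias would need to reach a couple of points to matter.

One possibility is that label disappears during the hour of staining. Antibody-bound receptor can cap and internalize within minutes at 37°C, but ice largely stops both. Antibody should not run out either: a million cells with 10% carrying roughly 50,000 receptors each present about 5 billion sites, whereas a typical 0.1–1 µg of antibody supplies hundreds of billions of molecules or more. Harsh detachment could trim the epitope, but it would have to push positive cells below visibility, and a brief, consistent harvest is unlikely to create a trend.

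The other possibility is that older, larger cells develop enough green autofluorescence to be scored as positive. That signal is granular and cytoplasmic, unlike surface staining, and would show in your negative controls at the same passage. Nonspecific antibody binding would show there too, and intact membranes keep antibody away from intracellular targets.

You should expect scored proportions near 10% at all four passages, with a fitted slope close to zero. Most individual slides should fall at roughly 7–13%, and passage means at about 9–11%, with some extra spread if donors differ.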